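In 250 mM ammonium sulfate, the protein PAI-1 shrugs off copper doses that inactivate it at lower salt. The salt is there to preserve it, but also suppresses the response being tested, possibly by weakening copper binding. Any abundant supporting ingredient can have such a second effect, unseen until someone varies it.

**Exercise**

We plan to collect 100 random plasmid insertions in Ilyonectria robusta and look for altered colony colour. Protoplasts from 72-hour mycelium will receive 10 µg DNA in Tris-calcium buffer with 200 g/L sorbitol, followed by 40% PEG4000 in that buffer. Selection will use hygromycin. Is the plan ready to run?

**Solution**

No. Sorbitol, like the salt, is a concentrated protectant that stays present during the decisive step. It can keep protoplasts intact while serving transformation badly. Here we should expect few colonies or none, leaving no collection to screen and inviting us to blame the plasmid.

The remedies differ, however. Salt can be lowered, whereas protoplasts burst without osmotic support, so the sugar must be replaced. Which one to use is a known fact about this fungus, with no known mechanism: mannitol gives transformants where sorbitol and sucrose fail.

Make the buffer with 200 g/L mannitol, 50 mM CaCl₂ and 50 mM Tris-HCl, pH 8.0, and prepare the 40% PEG4000 in it. This is near saturation, so warm it to dissolve and watch for crystals.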